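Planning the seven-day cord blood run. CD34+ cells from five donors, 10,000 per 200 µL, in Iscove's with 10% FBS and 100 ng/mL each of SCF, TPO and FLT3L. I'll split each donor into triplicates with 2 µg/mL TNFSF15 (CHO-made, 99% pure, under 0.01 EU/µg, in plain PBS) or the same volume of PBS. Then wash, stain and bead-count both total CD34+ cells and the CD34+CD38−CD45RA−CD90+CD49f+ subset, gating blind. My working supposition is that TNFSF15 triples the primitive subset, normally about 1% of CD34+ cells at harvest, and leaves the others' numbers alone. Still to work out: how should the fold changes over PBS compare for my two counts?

Your two arms share donor, serum, cytokines and vehicle, so the unmatched ingredient is whatever accompanies TNFSF15 in the vial. PBS would not cancel that. Endotoxin, though, comes to under 0.02 EU/mL, roughly 2 pg/mL, which is unlikely to move these cultures appreciably. The 1% impurity allows up to about 20 ng/mL of other protein. That could matter if it were mostly one potent cytokine active on human cells, but it is much more likely to be product fragments and assorted CHO proteins. Against 10% serum and 100 ng/mL each of three growth factors, I wouldn't expect it to change either count much.

Washing losses also need to cancel between arms, since beads added afterwards cannot correct for cells already lost. Recovery could differ if one arm gave a much larger or stickier pellet, but under your supposition the cultures are nearly identical in size and composition. A recovery difference of a few percent would barely touch a threefold change, although it could hide or mimic a very small shift in the total.

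The comparison then comes down to the subset's rarity. For every 100 CD34+ cells in the PBS wells at harvest, you have about one primitive cell and 99 others. With TNFSF15 you would have three primitive cells and the same 99 others, making 102.

So expect about 3-fold for the primitive subset and only about 1.02-fold for total CD34+ cells, with the subset's frequency rising from 1% to about 2.9%. That 2% gain in the total will almost certainly be lost in ordinary well-to-well variation. Use the absolute subset count as your main readout, since an essentially flat total is just what your supposition predicts.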